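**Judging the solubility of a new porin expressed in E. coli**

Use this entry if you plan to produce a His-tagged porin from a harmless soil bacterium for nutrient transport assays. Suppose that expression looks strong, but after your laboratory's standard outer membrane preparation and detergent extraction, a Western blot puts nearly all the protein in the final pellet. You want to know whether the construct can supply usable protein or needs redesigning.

A quick verdict of "misfolded" could condemn a working construct. Standard outer membrane preparations often include sarkosyl, and insolubility after that step does not prove that all the protein was misfolded in the cell.

The known example is Campylobacter jejuni MOMP expressed in E. coli. Following sarkosyl, it remains insoluble in SB3-14, LDAO and octyl-POE, although a two-step route succeeds in its native host. From untreated total membranes it extracts much better with 1% SB3-14 or 5% Elugent. Whether other porins behave this way is unproven, so make direct extraction your starting point and check it as follows.

1. Prepare fresh total membranes, keep a sample as the input, and divide the rest equally.
2. Give one half your usual sarkosyl treatment. Give the other half buffer alone, for the same time and at the same temperature.
3. Ultracentrifuge both, and save both supernatants.
4. Homogenise each pellet in the same volume of 20 mM Tris-HCl pH 8.0, 150 mM NaCl and 5% (v/v) Elugent. Rotate overnight at 4 °C.
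5. Spin at 100,000 × g for one hour, remove the extracts and resuspend the pellets.
6. Blot equal shares of every fraction, including the sarkosyl wash. Equal protein loads would distort the recoveries.

If the buffer half gives more soluble porin, drop sarkosyl. A strong band in the sarkosyl wash means that the step is carrying your protein away. If both halves extract well, you can keep the wash for the purity it adds. If neither extracts and the wash is empty, repeat with other detergents, including 1% SB3-14, and turn to expression and folding if those fail too.

When direct extraction succeeds, keep the construct and confirm folding on the purified protein. If TEV cleavage will follow, scale up in Elugent, in which the protease is known to work.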